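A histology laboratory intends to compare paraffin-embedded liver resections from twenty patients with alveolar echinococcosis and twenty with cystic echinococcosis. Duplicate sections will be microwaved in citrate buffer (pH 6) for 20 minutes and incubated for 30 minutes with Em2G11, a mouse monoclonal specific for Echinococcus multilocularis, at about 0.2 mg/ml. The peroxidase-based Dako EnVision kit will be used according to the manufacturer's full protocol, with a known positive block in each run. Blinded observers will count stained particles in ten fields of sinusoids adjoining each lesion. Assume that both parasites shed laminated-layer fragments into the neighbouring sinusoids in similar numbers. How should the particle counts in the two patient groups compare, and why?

A fragment is counted only if it stains, and staining requires the Em2G11 epitope. This is present in the laminated layer of E. multilocularis but absent from that of E. granulosus, which causes cystic disease. Fragments from cystic lesions will therefore go uncounted, however many are shed. Liver contains endogenous peroxidase and biotin, but the full EnVision protocol includes a peroxidase block and uses a biotin-free polymer, so neither should produce appreciable false particles.

The alveolar group should show readily countable stained particles, while the cystic group should score zero or close to it. The difference reflects the antibody's species specificity, even though both parasites shed similar numbers of fragments.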